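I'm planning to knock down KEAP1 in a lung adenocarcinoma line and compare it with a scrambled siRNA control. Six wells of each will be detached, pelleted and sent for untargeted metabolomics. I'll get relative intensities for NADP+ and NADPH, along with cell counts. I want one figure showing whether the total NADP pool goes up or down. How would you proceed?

Confirm the direction before drawing that figure. Untargeted panels can get it backwards despite replicates and controls. This rests on one case in cultured cancer cells, with no established cause.

Grow both groups again, since old extracts retain any changes from preparation. Quench rapidly without detaching the cells, extract cold, and quantify NADP+ and NADPH separately by targeted LC-MS against calibration curves. Compare both assays per cell. If they agree, plot that direction. Otherwise, show the targeted result and disclose the disagreement, unless unequal recovery between groups could explain that result, in which case claim neither direction.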